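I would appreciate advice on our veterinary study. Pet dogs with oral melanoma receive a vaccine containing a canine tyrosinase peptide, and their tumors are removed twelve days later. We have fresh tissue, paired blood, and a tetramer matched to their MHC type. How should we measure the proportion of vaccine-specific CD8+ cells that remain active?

Avoid using tetramer counts as your denominator. Newly primed self-reactive cells in tumors can escape staining yet respond weakly to plentiful peptide, inflating that proportion.

Test tumor and blood both ways, using unstimulated tetramer staining and five-hour IFN-γ induction (1 µg/mL peptide, brefeldin A from hour one). Report both background-corrected frequencies. A tetramer shortfall confined to tumor suggests detection failure. Judge activity by peptide titration, cytokine per responder, and degranulation, remembering that blood may also be impaired. This expectation comes from limited mouse work, so check it in each dog.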